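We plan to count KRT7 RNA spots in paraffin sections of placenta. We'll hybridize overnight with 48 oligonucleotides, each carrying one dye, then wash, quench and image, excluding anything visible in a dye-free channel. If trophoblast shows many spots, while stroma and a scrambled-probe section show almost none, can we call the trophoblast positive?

A long soak in excess fluorescent reagent, followed by spot counting, raises the question of whether anything can build a bright spot without a target. That is a risk with self-assembling amplifiers. In overnight HCR on paraffin sections, 60 nM hairpins can inflate counts, probably by sticking or polymerizing uninitiated, which is why 6 nM is worth trying there.

Your dyes, however, are attached directly to the probes. There are no hairpins and nothing grows overnight. A bright spot forms when many probes gather on one transcript, and your scrambled set already covers ordinary probe sticking.

So yes, that result would support calling the trophoblast positive. Keep your usual probe concentration and overnight hybridization, and count as planned.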